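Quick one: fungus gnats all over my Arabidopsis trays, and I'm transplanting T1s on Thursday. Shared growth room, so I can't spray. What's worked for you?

A Bti drench plus yellow sticky cards is the standard fix, with no spraying needed. Water every tray with Bti (such as Gnatrol, at the label rate) today and weekly for three weeks, since it only kills larvae. Put the cards at soil level, let the surface dry between waterings, and empty any standing water.

For Thursday, use fresh compost moistened with Bti, because larvae chew seedling roots. Keep the T1s under a dome for a few days, then under fine mesh, away from the old trays. If they're on plates, hold back any tiny ones until they have stronger roots.

If numbers aren't falling after two weeks, water in Steinernema feltiae nematodes. Ask your neighbours to treat at the same time, or their trays will reinfest yours.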